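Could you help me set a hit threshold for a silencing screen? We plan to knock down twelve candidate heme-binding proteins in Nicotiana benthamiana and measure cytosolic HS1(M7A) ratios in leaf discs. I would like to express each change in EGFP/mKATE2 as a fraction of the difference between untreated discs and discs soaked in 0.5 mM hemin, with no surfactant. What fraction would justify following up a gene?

Fix the denominator first. That soak does not detectably move HS1(M7A) in these discs, so you would be dividing by noise, and trivial changes could look enormous.

Build your reference from the plant's heme pathway. Incubate control discs with 1 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for 24 hours without light, which raises heme and lowers the ratio. Treat others for 24 hours with 250 µM gabaculine in PBS, which does the reverse. Pair each with its buffer.

Experience with hemin is mixed among labs, so include it at 0.5 mM in a pilot beside ALA, matching leaf age, timing and darkness. Add its vehicle and a momentary dip to account for surface absorbance, then rinse and image clear of the edges. Retain it only if soaking consistently reads below both. If ALA also fails, repair the assay before screening.

Then calculate each score from the ratios as (silenced − control)/(Tris − ALA). Positive scores suggest less labile heme, on a relative scale. Follow up genes whose scores repeatedly fall outside the spread of independent control plants.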